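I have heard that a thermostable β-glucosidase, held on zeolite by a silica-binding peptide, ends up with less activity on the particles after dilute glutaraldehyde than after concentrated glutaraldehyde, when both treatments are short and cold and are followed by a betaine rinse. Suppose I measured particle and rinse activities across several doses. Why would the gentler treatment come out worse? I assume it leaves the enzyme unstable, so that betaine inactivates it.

The missing enzyme is active, and you would find it in the rinse. Divide the active enzyme into a part A, secured by crosslinks, and a part P, which still depends on the peptide.

Phosphate at pH 6 leaves the peptide attached, so buffer-washed particles read A + P, however little crosslinking occurred. Betaine releases the peptide, so the particles then read A and the liquid reads P. The removable share is therefore P/(A + P), and only the betaine measurement supplies it.

That share is about half at 0.5% glutaraldehyde and undetectable at 10%. Even 3% leaves about a fifth less bound activity than 10%. Insufficient crosslinking accounts for the loss. Why so much reagent is needed is less certain, though low temperature, mild acidity and thinly spread enzyme may contribute.

To make P negligible, rotate 5 mg of zeolite carrying about 20 µg of enzyme in 100 µL of 10% glutaraldehyde for 1.5 hours at 4 °C, then wash. Extract an aliquot three times, five minutes each, with 100 µL of 1 M betaine at pH 6 and room temperature. Accept it if P is undetectable while an uncrosslinked control releases its enzyme.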